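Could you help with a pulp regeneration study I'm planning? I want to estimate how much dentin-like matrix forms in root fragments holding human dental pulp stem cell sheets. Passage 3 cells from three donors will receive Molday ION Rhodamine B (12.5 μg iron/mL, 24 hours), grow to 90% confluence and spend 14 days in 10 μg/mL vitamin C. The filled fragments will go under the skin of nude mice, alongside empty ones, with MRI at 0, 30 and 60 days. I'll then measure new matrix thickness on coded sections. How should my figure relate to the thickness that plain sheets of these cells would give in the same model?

Iron oxide tracking was largely worked out on cultured cells such as marrow stromal cells, and it relies on their storing coated particles in endosomes without losing function. Pulp stem cells are similar adherent, endocytic mesenchymal cells, so that assumption should carry over.

The main question is whether the iron alters differentiation. Heavy loading can cause oxidative stress and disturb mineralisation, but 12.5 μg/mL for 24 hours is a low dose. The load per cell then falls with division during growth to confluence and sheet formation. To shift thickness appreciably, it would have to change survival or secretion for weeks, against strong inductive signals from the dentin wall, which seems unlikely.

Sheets also depend on vitamin C for collagen production, and free iron can oxidise ascorbate. Here, though, the iron is coated and intracellular, with the labelling medium removed beforehand, so little interference is likely.

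I would expect your thickness to be about the same as plain sheets would give, with any labelling effect probably smaller than the variation among donors. Empty fragments should show essentially no new matrix. You can use your figure as a reasonable estimate for unlabelled sheets, and would need an unlabelled arm only to claim demonstrated equivalence.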